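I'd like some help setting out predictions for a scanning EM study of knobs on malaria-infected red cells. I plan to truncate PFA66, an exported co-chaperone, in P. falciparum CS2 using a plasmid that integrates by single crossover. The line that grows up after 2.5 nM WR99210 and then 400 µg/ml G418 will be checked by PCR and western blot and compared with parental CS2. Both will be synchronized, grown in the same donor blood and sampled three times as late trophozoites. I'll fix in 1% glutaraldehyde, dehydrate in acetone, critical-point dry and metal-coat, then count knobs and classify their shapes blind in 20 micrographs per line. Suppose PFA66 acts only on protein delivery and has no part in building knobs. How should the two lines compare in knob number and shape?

I first wonder what selection does besides recovering integrants. WR99210 inhibits folate metabolism and G418 inhibits translation, but resistant parasites growing normally should build ordinary knobs. The bottleneck and extra culture could, however, enrich a chromosome 2 deletion that removes KAHRP. To mislead me, such parasites would have to form a substantial share of one line. That can happen, but it isn't the expected outcome, and it would give distinctive smooth, knobless cells rather than misshapen knobs. Adding KAHRP to the planned PCR and blot would check it cheaply.

Then I consider preparation. Glutaraldehyde crosslinks the surface, acetone extracts lipid, drying shrinks cells and metal coating enlarges small bumps. These shift absolute dimensions and density, but knobs survive them, and I see no reason for the lines to respond differently if their knobs are built alike. Shared blood and matched staging remove the other obvious differences.

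If PFA66 has no part in building knobs, including delivering their structural components, I predict similar knob density and the same distribution of shapes, mostly small, rounded protrusions, in both lines. Fewer or deformed knobs with KAHRP intact would count against that hypothesis, and complementation would confirm the cause.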